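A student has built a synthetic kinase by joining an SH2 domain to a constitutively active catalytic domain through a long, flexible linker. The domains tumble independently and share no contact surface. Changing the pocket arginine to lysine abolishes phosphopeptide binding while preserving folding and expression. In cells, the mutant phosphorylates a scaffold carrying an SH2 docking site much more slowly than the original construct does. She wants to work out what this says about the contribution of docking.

Start with what produces the signal. At equal enzyme and substrate levels, write the rate approximately as v = k × C × D. Here k describes the catalytic domain alone, C is any stimulation through contact with the SH2 domain, and D is the gain from docking.

A mutant that cannot bind has D = 1. Its catalytic domain is unchanged, so k cancels:

v(original)/v(mutant) = D × C(original)/C(mutant).

The ratio therefore measures docking only if the substitution leaves C alone. In kinases such as Fes and Abl, where the SH2 domain activates by touching the catalytic domain, that is uncertain. Even a folded pocket mutant may have an altered contact surface, which is the reason to compare ligand-free NMR spectra in those systems.

This construct has independent domains with no shared surface. Thus C = 1 for both proteins, and the expression reduces to:

D = v(original)/v(mutant).

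The usual folding and binding controls suffice. She should subtract background, normalise initial rates to enzyme abundance, take their ratio across replicates, and attribute the slowdown to lost docking.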